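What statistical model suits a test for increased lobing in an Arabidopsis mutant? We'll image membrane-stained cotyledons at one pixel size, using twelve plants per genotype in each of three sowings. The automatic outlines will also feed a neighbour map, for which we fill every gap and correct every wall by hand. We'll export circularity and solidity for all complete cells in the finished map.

Best answer: People often worry that perimeter depends on resolution, but your pixel size is constant.

Automatic outlining can also act as a sieve, leaving an unrepresentative sample when its failures concentrate in one kind of object. Tools such as PaCeQuant seem to fail more on large, strongly lobed cells, which can pull a more-lobed mutant toward wild type. For that to happen, some cells must be absent from the final table because the software failed on them. Your finished map has no gaps and its walls are corrected, so those failures exclude nothing.

Go ahead with an ordinary analysis. Average each measure per plant, then fit genotype with sowing as a block. Your sample size is 36 plants per genotype. Report the differences with confidence intervals, reading lower circularity and solidity as generally indicating more lobing.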